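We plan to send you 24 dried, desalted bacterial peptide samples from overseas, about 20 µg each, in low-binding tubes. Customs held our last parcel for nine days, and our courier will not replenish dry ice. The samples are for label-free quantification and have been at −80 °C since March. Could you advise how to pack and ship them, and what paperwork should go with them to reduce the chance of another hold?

Ship them at ambient temperature without dry ice. Fully dried, desalted peptides tolerate a few weeks that way, so another nine-day hold should do no harm, and storage at −80 °C since March is fine.

1. Let the tubes reach room temperature unopened to avoid condensation, and check that they are dry. Label them clearly and seal the caps with Parafilm.
2. Put them in a rigid tube box inside a sealed foil bag with silica gel, then in a padded carton. Send all 24 together so they share the same conditions, and keep any spare material.
3. Attach three signed copies of a pro forma invoice with a realistic nominal value, both parties' contact details, any required importer number and a tariff code confirmed by the courier.
4. Add a signed declaration on letterhead naming the source species and stating, if accurate: "Dried, purified bacterial peptides for laboratory analysis only. Non-infectious, non-toxic and containing no viable organisms. Not restricted under IATA regulations." Use matching descriptions on the invoice and waybill, and avoid "biological substance", which suggests infectious material.
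5. Email us the documents and sample list before dispatch so that permit requirements can be checked, particularly if the organism is a pathogen or genetically modified.

Send the parcel by express on a Monday or Tuesday, avoiding holidays, and share the tracking number so customs queries can be answered promptly.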